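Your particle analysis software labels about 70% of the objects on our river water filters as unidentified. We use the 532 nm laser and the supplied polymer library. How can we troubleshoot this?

The likeliest cause is fluorescence from organic residue, which is common in river samples at 532 nm. Many objects may also be natural material that a polymer library cannot name, so 70% unidentified doesn't necessarily mean you are missing plastics. Opening about 30 unidentified spectra is the quickest way to tell.

A broad hump or saturated signal indicates fluorescence. Try 10 to 30 seconds of photobleaching, shorter exposures and baseline correction, or 785 nm if available. The lasting fix is better cleanup, using 30% hydrogen peroxide at 40 °C for a day or Fenton treatment, followed by density separation.

Clear bands without a match suggest a library gap. Add minerals, cellulose, pigments and weathered polymers. Quartz near 465 and calcite near 1086 cm⁻¹ are common.

Weak spectra, or those showing only the filter, point to focus or targeting errors. Check autofocus and stage alignment, and load less material. Short exposures near particle edges can also be too weak to match. This varies between setups, so check by remeasuring a few for about 20 seconds well inside the particle. Broad bands near 1350 and 1600 cm⁻¹ indicate soot or burning, so reduce power to about 1 mW if particles darken.

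Also run known polystyrene on a clean filter. If that fails, check that silicon reads 520.7 cm⁻¹, then send us the spectra and settings. Avoid simply lowering the match threshold, which adds false positives. For persistently fluorescent particles above about 20 µm, micro-FTIR is the best fallback.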